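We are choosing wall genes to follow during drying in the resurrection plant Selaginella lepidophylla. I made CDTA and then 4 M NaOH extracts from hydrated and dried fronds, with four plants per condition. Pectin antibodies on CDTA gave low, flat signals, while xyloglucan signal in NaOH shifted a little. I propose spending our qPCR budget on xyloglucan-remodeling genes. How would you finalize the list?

Keep the pectin genes in contention, because you have probably not seen most of your pectin signal yet. In spikemosses, it is NaOH that effectively releases homogalacturonan, galactan and arabinan epitopes. A drying response could be sitting in those tubes.

First, probe the NaOH extracts from both conditions with JIM5, LM19, LM5 and LM6. I do mean JIM5: de-esterification by 4 M NaOH does not necessarily abolish its binding. LM19 will show whether it overlooks unesterified homogalacturonan in your hands.

Rerun some CDTA samples alongside, since the pattern is well supported in only one species. With unsaturated spots matched for starting wall mass, work out NaOH / (CDTA + NaOH) for each plant and antibody. Compare both the signals and this share between conditions. A shifted share may reflect extractability, so check sugars in the walls, both extracts and the pellet before claiming a change in amount.

Then choose genes for whichever polymers respond. Do not select pectin methylesterases from the JIM5-to-LM19 ratio in NaOH, because those extracts cannot report native esterification.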